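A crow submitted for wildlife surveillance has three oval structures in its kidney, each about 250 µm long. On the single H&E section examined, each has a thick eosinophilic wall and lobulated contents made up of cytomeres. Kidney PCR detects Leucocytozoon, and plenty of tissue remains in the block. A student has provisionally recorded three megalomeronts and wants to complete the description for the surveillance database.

**Question 1. Do the observations establish the student's count?**

They do not. Ordinary meronts, usually under 50 µm each, can pack a blood vessel and produce the same size, wall and cytomeres. The entry could therefore invent three megalomeronts, omit many meronts and conceal blocked vessels. PCR and hybridization cannot determine stage, and collagen stains color both capsules and vessel walls.

**Question 2. What should the student do next?**

The main task is to find out whether each wall belongs to a vessel. Cut adjacent 2 µm sections for H&E, hybridization and alpha-smooth muscle actin. Search deeper levels for a central body, the greatly enlarged host nucleus. Use separate genus-specific probes if Haemoproteus is also present, since its megalomeronts lack that body.

Retrieve in pH 6 citrate at 97 °C for 20 minutes, then apply clone 1A4 at 1:500 for 30 minutes. Adjust the dilution against normal renal vessels on the slide, and look for labeled muscle or pericytes in or just around each wall.

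Then seek a flat to cuboidal lining, erythrocytes within an intact wall, branches and links to infected capillaries. The lining may resemble epithelium and hold tiny parasites in vacuoles. Finally, check for poorly separated, grape-like meronts with their own cytomeres, typically pale peripherally and dark centrally.

**Question 3. How should the findings be reported?**

If actin and vascular anatomy agree across sections, record "intravascular meront cluster," with the cluster diameter and any occlusion or inflammation. One enlarged host cell with a central body warrants "megalomeront." Anything else is a "large exo-erythrocytic structure, stage undetermined."

No single vascular sign suffices, because capsule myofibroblasts can express actin and ruptured megalomeronts can admit blood. The criteria come from very limited owl material, so the student should compare each structure with this crow's normal vessels at several levels.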